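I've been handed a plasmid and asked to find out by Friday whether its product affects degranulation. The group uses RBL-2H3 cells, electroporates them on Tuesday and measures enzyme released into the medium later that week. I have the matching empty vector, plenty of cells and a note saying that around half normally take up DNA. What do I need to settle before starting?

My wells will average over everything, so the untransfected half will hide about half of any effect. I haven't time for stable lines, but one day of G418 can get these cells near 90% positive. I'll check both plasmids for mammalian neomycin resistance, prepare at least double the cells, rest them for 24 hours, then give both groups 0.6 mg/ml for another 24. Afterward I'll wash and compare equal numbers of live cells. The shortcut isn't widely tested, so I'll also run EGFP dishes, with and without drug, through the cytometer.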